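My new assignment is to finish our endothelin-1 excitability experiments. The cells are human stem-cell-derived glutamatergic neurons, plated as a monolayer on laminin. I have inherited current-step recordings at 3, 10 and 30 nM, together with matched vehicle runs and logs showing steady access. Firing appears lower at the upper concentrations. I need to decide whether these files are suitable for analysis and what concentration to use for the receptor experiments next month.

These doses would worry me in an acute slice, where endothelin-1 at 1 nM or more squeezes vessels and can wipe out spiking by disturbing the recording. There I would stay near 200 pM. A neuronal monolayer has no vessels, however, so I have no reason to impose that limit. I will analyze the files normally, comparing each cell's change from baseline with the changes under vehicle. Then I will choose a concentration that gives a clear response, nanomolar if appropriate, and test antagonists with and without the peptide.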